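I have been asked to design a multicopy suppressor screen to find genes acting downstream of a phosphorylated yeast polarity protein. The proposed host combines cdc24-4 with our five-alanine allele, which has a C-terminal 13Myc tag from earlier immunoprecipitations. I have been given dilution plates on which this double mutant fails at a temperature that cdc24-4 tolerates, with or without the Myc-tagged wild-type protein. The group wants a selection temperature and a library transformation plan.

The whole screen assumes that the alanines cause the extra sickness, yet these plates only show what alanines plus Myc do. If the defect needs both, I could spend months collecting genes that rescue a peculiarity of our construct. The tagged wild type cannot settle this because it lacks the alanines. Even the direction could be wrong: net1-6cdk suppresses mitotic exit mutants when untagged but reportedly worsens them when tagged. That is a single, partly unpublished precedent, so I need to test our own allele.

My first job is therefore a new host. I will amplify the mutated region without Myc and use it to replace a counterselectable cassette at the native locus. After sequencing the full gene for all five changes and the normal stop, I will cross to cdc24-4. Several doubles will go beside single-mutant siblings and both tagged strains, at temperatures spanning the cdc24-4 limit.

If enhancement persists, I will transform the untagged double and select where it fails but cdc24-4 grows. If enhancement vanishes or reverses, we must redesign the screen.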